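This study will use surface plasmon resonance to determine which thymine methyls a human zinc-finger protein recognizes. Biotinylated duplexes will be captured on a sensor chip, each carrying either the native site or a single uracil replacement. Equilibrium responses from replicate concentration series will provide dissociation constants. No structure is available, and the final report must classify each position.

The sensor reports bound mass, so a complex that rearranges to offset a missing methyl could look native. That possibility rests on slight evidence and will be tested before any negative call.

Each position will also receive C:G and 5-methyl-C:G, and RT ln[Kd(C)/Kd(5-methyl-C)] will be assessed against replicate error. Thymine, uracil and methylcytosine duplexes will undergo DNase I footprinting with and without saturating protein. Rescue with an ordinary footprint will count toward recognition regardless of uracil affinity. Protein-dependent cleavage differences will flag altered complexes. If neither cytosine duplex binds specifically, failed rescue will be scored inconclusive.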